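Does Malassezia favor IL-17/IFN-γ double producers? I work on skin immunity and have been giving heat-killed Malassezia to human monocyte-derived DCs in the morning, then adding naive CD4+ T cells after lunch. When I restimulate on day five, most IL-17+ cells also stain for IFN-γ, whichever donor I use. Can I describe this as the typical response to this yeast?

Not yet, because your schedule could produce that phenotype in every donor. After dectin-1 engagement, DCs need many hours to activate TGF-β, which restrains IFN-γ. T cells added sooner start without it, and five days together will not compensate.

Prime the same donors' DCs for 3 h and 48 h, and add 20 ng/ml active TGF-β1 to extra 3 h co-cultures. Divide double-positive cells by all IL-17+ cells. If both changes lower that fraction, timing is the likely explanation. The evidence comes from curdlan and Candida, so check Malassezia's kinetics with TGF-β reporter cells.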